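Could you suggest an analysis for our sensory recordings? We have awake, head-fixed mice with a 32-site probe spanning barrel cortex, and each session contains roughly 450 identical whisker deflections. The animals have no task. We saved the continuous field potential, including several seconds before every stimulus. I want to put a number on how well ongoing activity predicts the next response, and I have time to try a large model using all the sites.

Spend that time fitting the frequency band of your synchronization measure, separately for each session, on one channel near layer 4. The standard measure divides 1–5 Hz power by 1–50 Hz power, a choice inherited from anesthetized animals. Waking states differ up to about 20 Hz, which is probably why that choice can cost about a third of the variance you could explain.

1. Lock away 30% of trials as a test set.
2. Subtract the onset voltage from the first 25 ms of each response, and reduce these waveforms to two principal components fitted on training data.
3. Define level as the average from −10 to 0 ms minus the average from −1000 to −200 ms. Use no filter that spreads the response backward in time.
4. From the two seconds before onset, compute R(a,b) = power(a to b Hz)/power(1 to 50 Hz). Try several values of a, starting at 1, and run b from 5 to at least 40. The best upper edge is often in the twenties or beyond, so stopping at 10 would usually miss it.
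5. For every band, train a support vector machine on level and R to classify each component weight into quintiles. Predict the chosen quintile's mean.
6. Select the band by five-fold cross-validation inside the training set. If you cannot tune, begin with about 1–27 Hz.
7. Score both your band and 1–5 Hz on the test set, using 1 − (summed squared prediction error / summed squared deviation from the mean response). Look for a gain above two resampling standard errors, and verify that shuffled trials give no prediction.

Report each score with its band. Expect little from the other sites, and be aware that current source density predictors can do worse. A larger model fed the narrow ratio cannot restore what that ratio has thrown away.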